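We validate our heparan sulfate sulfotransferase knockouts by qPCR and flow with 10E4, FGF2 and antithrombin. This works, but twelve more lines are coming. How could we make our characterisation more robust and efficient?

I'd replace routine qPCR with amplicon sequencing and move your flow panel into a standard 96-well format. Frameshifted transcripts can escape decay, so qPCR is a weak test of knockout. Barcoded amplicons resolve each allele, although Sanger with ICE is adequate for a first screen. Keep two or three independent clones per gene, ideally from different guides.

For flow, lift with EDTA at matched confluence, add a viability dye and use single, titrated reagent lots. Include parental, heparinase-treated and detection-only wells on every plate, ideally with an EXT1 knockout. Report background-subtracted medians relative to parental across three days. Freezing a large batch of reference cells now will keep later plates comparable.

Match the readout to the gene: 10E4 mainly reports N-sulfation, FGF2 depends on N- and 2-O-sulfation, and antithrombin reports only certain 3-O-sulfated motifs. An antithrombin-negative HS3ST1 knockout may keep much of its 3-O-sulfate, even with no other isoform detectable by qPCR. Your panel is weakest for 6-O-sulfation and other HS3ST isoforms. Adding 3G10 after heparinase helps separate altered sulfation from fewer chains.

Send the final clones together for LC-MS disaccharide analysis, which covers 6-O-sulfation and reveals compensation. For HS3ST lines and their parent, also request 3-O-sulfated tetrasaccharides, quantified against carbon-13-labelled standards, since many 3-O-sulfated sites resist digestion to disaccharides. Limit claims to the structures that disappear or, without those data, to the deleted enzyme's products. Save cDNA rescue for lines supporting key conclusions, and bank everything early after mycoplasma testing.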